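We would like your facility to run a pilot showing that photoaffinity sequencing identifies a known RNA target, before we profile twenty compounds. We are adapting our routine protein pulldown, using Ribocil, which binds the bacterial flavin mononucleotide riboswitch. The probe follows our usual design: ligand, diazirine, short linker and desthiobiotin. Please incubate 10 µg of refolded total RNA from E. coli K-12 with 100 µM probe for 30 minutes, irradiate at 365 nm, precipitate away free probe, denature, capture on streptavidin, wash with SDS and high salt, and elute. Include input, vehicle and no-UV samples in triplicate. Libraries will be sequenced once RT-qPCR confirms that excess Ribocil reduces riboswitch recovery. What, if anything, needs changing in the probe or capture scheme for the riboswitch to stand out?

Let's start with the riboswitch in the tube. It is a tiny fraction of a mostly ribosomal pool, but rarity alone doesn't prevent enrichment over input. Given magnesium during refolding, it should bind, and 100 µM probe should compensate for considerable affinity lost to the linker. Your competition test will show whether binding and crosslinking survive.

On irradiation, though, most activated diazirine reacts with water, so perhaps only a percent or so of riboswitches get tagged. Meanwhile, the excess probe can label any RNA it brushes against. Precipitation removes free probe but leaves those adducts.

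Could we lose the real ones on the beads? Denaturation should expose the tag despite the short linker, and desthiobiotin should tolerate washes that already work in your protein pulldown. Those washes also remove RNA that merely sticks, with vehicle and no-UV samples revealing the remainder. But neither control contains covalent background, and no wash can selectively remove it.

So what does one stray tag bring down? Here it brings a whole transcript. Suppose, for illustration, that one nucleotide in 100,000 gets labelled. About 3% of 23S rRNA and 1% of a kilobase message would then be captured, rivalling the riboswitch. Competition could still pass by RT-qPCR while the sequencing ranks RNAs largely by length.

The stray labelling rate is therefore crucial, and I have been treating it as fixed. Could the probe's own design be raising it? Desthiobiotin is needed only at the beads, yet it is there during irradiation, a short linker away from the diazirine. Any slight liking it has for RNA would be recorded covalently, and excess Ribocil would not compete those contacts away.

Chemistry makes that possible without telling us that it happens. It took experiment to show it: carrying this tag through crosslinking can raise nonspecific capture until the true target no longer scores in sequencing, whereas a compact alkyne probe can reveal it. The evidence is narrow, and the blame could lie with either the tag or its linker.

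I would rebuild the probe with a terminal alkyne and attach desthiobiotin azide by copper-catalysed click chemistry after irradiation and removal of free probe. That is worth the losses from another precipitation. Make a ligand-free version as the sequencing reference, since it reproduces covalent background that vehicle cannot. Then, before making libraries, measure a couple of housekeeping RNAs alongside the riboswitch in your competition assay. The riboswitch should be recovered well above them and should be the only one that Ribocil reduces.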